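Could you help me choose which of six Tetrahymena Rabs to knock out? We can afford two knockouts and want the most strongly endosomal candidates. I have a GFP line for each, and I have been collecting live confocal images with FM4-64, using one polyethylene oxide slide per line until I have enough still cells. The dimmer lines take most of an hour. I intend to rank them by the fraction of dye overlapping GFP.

Check which cells are going into that ranking first. Immobilized Tetrahymena can develop apparent multivesicular phagosomes that accumulate FM4-64, increasingly so during long mounts in polyethylene oxide. If these hold half the measured dye and lack your Rab, the score halves. A dim line could therefore lose just because you imaged it slowly.

1. Watch a pilot slide for phagosome-sized, stained bodies with smaller vesicles inside. Ordinary food vacuoles and posterior endosome clumps do not count. Set one exclusion rule, and retire slides before affected cells become common.

2. Image every line on several fresh mounts. Hide GFP, inspect the dye through each cell's depth, and capture only cells with few or no such bodies. Reuse old images only if they permit the same inspection.

3. Threshold the channels separately. Divide dye intensity inside both masks by dye intensity inside the dye mask, then rank the lines.

The size of the bias is predicted rather than measured, so plot scores against slide age before choosing. Compare rejection rates too, including untagged cells. Bodies present immediately in just one line may be a phenotype worth reporting.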